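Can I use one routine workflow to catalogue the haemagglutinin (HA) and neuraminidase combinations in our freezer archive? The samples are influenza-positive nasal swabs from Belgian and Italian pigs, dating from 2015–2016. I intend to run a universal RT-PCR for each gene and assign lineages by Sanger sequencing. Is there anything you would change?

Change the HA reaction. At least one universal set fails on most such swabs, even strong positives, often while neuraminidase still amplifies. The pan-HA-SIV pool, with one pair per swine lineage, retrieves around two thirds of these, though few beyond matrix Cq 30.

Put 5 pmol of each primer into a 25 µL one-step SuperScript III/Platinum Taq reaction. Run 48°C for 30 min, 94°C for 2 min, 45 cycles (94°C/30 s, 55°C/30 s, 68°C/40 s) and 68°C for 2 min. Sequence those products for your catalogue's HA assignments.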